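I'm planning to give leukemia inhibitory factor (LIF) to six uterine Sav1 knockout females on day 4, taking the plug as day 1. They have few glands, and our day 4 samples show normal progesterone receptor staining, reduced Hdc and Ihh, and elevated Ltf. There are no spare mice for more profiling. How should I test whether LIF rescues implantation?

Move the injection to day 5. Your markers suggest sluggish progesterone priming despite normal receptor staining, so day 4 LIF could fail in a uterus that would respond a day later. Give 50 µg intraperitoneally at 09:00, keep some mutants on vehicle, and compare blue dye sites on day 6. This timing rests on one line, so confirm marker recovery when mice become available.

If later cohorts attach but decidualize poorly, test longer priming. Hold both genotypes in diapause using ovariectomy and daily progesterone, then reactivate with estradiol plus LIF.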